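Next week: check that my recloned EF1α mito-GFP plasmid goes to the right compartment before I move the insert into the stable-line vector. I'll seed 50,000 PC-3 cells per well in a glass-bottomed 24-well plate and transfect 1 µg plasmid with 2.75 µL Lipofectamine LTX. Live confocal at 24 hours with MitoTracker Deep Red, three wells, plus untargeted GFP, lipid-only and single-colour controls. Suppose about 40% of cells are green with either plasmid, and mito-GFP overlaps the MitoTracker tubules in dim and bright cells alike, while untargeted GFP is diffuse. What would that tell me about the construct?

The question is whether the recloned insert still carries a working targeting sequence, so I need to ask what else could put green signal on those tubules. Bleed-through is the first candidate, but GFP and MitoTracker Deep Red are far apart spectrally, and my single-colour wells would expose it. Chance overlap is also implausible. Cytosolic protein can appear to coincide with crowded perinuclear mitochondria, but it cannot trace individual tubules, and the diffuse untargeted GFP shows me what failure would look like.

Could 24 hours be flatteringly early? GFP is long-lived and EF1α is strong, so protein will keep accumulating, and import might eventually fall behind synthesis. However, the bright cells already test a heavy load, and they localise it as cleanly as the dim ones. A stable line with a few integrated copies will probably make less per cell than my brightest transients. The dim cells answer the opposite worry, that the pattern appears only with overexpression.

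I'm also using a fairly generous amount of DNA for this well size, and stress from the lipid complexes or the dye could depolarise mitochondria before I image. That would impair import and fragment the network, though, giving me cytosolic haze and rounded organelles. It would make a good construct look bad, and could hardly make a bad one label tubules. The lipid-only well gives me a reference for morphology in any case.

Finally, 40% green leaves most cells unaccounted for. If the fusion were killing its hosts overnight, I could be looking at unusual survivors. But the fraction matches untargeted GFP and bright cells remain, so ordinary delivery efficiency explains that number well.

I would therefore conclude, with high confidence, that the construct expresses fluorescent GFP and targets it to mitochondria in PC-3 cells. Confocal overlap won't distinguish matrix from membrane, but my cloning decision doesn't depend on that. I'll run the check as planned and, given that result, move the insert into the stable-line vector.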